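When does an enzyme actually stop working? Nematodes warmed in detergent and proteinase K can give plenty of RNA, but much of it is broken. The probable explanation is that the worms' nucleases attack it during slow lysis, before they are themselves destroyed.

Cold is no surer a barrier. When permeabilised heart muscle is chilled overnight with ATP and unphosphorylated troponin, more of its troponin can end up phosphorylated than simple replacement predicts, probably through kinases left in the tissue. Both procedures keep enzyme and substrate together under conditions that are merely assumed to prevent reaction.

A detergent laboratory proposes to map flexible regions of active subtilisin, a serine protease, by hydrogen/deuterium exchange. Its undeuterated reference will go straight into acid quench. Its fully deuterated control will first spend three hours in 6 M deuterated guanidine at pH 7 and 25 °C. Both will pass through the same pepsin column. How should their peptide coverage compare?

Guanidine is the assumed barrier here, and subtilisin supplies both reactants: folded molecules resemble the nucleases or kinases, while unfolded ones resemble their substrates. The control may therefore have poorer coverage, leaving some regions without a back-exchange correction. Whereas a phosphatase can strip troponin afterwards, no adjustment of the quench will mend a severed chain, so protection must come first.

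A protease can cleave itself even in 6 M guanidine, losing peptides that contain its target residues. The limited evidence comes from prolyl oligopeptidase, which ordinarily accepts only short substrates, so the prediction for subtilisin needs testing. Saturate one portion of folded enzyme with an active-site inhibitor and confirm inhibition before denaturing. Prepare another with solvent alone, because a covalent inhibitor can hide the catalytic peptide. Compare both with the reference. Losses in both suggest incomplete inhibition, aggregation or altered pepsin digestion. Losses rescued by inhibitor indicate self-cleavage, and those peptides should take their fully deuterated masses from the inhibited control, provided harsher unfolding adds no further deuterium, since subtilisin can resist guanidine.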